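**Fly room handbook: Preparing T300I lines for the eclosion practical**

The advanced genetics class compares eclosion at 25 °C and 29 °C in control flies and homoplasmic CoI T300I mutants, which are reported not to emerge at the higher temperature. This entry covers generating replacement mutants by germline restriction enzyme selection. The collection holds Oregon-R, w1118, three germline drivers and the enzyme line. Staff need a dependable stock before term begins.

Select only from mothers whose mtDNA matches the original mutant's and is homoplasmic for CoIII leucine 109.

1. **Sequence the mitochondrial coding region of each candidate culture and compare it with the original.** T300I blocks eclosion with leucine 109, but the proline in most stocks rescues it. Both kinds of donor look normal, and labels do not establish genotype.
2. **Include the drivers.** The original donor was a driver stock. If nothing matches, request that lineage, because a convenient substitute will probably give healthy mutants.
3. **Take females from the chosen lineage for every cross.** If it is a driver, mate them to enzyme-bearing males. Fathers cannot add the right mtDNA later.
4. **Verify T300I, leucine 109 and homoplasmy in recovered lines.** A CoI read alone cannot predict the outcome.
5. **Backcross mutant and donor females to the same male stock.** This gives controls with matching nuclear genes.
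6. **Try a few vials at 29 °C before class.** If mutants emerge normally, recheck CoIII first. Keep any proline line as a suppressed comparison, and reselect from a leucine donor.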